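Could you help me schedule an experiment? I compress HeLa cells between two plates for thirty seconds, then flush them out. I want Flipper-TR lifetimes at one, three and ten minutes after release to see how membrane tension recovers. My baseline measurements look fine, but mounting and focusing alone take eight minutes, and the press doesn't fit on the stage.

Live imaging would miss your early points, so let fixation set the clock. Label the living cells before compression, then transfer aliquots into paraformaldehyde exactly one, three and ten minutes after release (4% final, 15 minutes, room temperature). Elevated lifetimes can outlast this treatment, so you can mount afterwards.

Compare each aliquot with uncompressed cells fixed the same way. Retention is not established for every line, so include a matching pair fixed in full-strength and half-strength PBS, catching the latter while swollen. If swelling gives no increase, shorten the delay before trusting your curve.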